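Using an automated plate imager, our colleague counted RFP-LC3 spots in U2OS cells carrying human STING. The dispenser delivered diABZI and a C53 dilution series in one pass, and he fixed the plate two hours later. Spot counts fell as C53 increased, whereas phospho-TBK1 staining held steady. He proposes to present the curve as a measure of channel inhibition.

These spots form mainly after STING has passed through the Golgi into vesicles, so interrupting either that journey or proton flow lowers the count. C53 dispensed with agonist can leave STING in pre-Golgi puncta that still activate TBK1. His curve cannot distinguish the two explanations.

He needs a second dispensing pass. First, he should stain STING and Golgin97 at half-hour intervals from zero to two hours after diABZI, and calculate the share of each cell's STING intensity overlapping the Golgi. C53 goes in when that share peaks and LC3 spots are still absent, around 60 minutes for 1 µM diABZI. Much later, existing lipidation will mask inhibition. He should keep the two-hour endpoint and include each compound alone and the original mixture.

Confocal images must confirm Golgi arrival and departure, and lyso-pHluorin should confirm channel block. Since other labs report mixed results on trapping, he should inspect STING in the one-pass wells as well. The new curve could then support channel dependence, though only pharmacologically.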